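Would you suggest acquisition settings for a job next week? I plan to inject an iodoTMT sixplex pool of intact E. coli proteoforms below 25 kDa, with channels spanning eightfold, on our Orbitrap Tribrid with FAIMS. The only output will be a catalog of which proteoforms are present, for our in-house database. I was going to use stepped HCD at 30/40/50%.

A hasty switch to a quantification method would shorten your catalog for no benefit. In pools like yours, stepped HCD gives six reporters for only about a quarter of cysteine-containing identifications. When people need ratios, using 25% CID plus a separate 80% HCD reporter scan roughly doubles what they can quantify, but it sacrifices about 30% of identifications.

Your database needs only identities, which come from precursor masses and sequence fragments. Missing reporters take nothing away from it. Run the single stepped scan at 30/40/50% as you planned.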